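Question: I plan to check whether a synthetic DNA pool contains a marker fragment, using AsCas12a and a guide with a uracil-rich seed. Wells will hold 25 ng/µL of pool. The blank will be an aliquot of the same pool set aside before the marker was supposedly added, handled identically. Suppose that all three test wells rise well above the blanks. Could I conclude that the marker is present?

Best answer: Cross-reaction with the pool is the obvious concern, but your matched blank would reveal it.

You do have many molecules contending for one limited resource, which tends to depress the performance of each, much as enzymes anchored together on yeast fat droplets probably crowd one another off. Here, decoy sites divert Cas12a. Even when decoys are equally frequent, uracil-rich seeds usually suffer severalfold delays, while purine-rich, low-GC seeds suffer least.

Your guide may well be slowed, then. But delay can only weaken or postpone a signal, and you are asking about a clear positive. Yes, you could report the marker as present. Run the experiment with the guide you have.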